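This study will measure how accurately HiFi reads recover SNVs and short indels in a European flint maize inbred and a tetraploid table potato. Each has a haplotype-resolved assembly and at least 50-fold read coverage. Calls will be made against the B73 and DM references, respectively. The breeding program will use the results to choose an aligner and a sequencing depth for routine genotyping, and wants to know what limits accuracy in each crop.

Our priority is to detect errors from sequence that the references lack. Its reads can reach mapping quality 60 on related repeats inside confident regions, so neither quality thresholds nor masks exclude them. The inbred maize could therefore score worse than the tetraploid.

1. We will align every assembled haplotype to its reference with minimap2, using asm5 for maize and asm20 for potato. Truth variants will come from regions that are one-to-one in all haplotypes. Maize variants will be checked against read k-mers, aiming for over 99% support.
2. Reads will be mapped primarily with minimap2. We expect lower F1 from Winnowmap2, despite its repeat handling and equal performance in humans. Because the evidence is slight and our truth sets may favor minimap2, both will be run at 10-fold, 30-fold and 50-fold.
3. GATK HaplotypeCaller will use ploidy 2 for maize and 4 for potato. We will remove calls with quality by depth below 2, or below 5 for single-base indels. Diploid-trained DeepVariant is unsuitable because it can miss over half of a tetraploid's single-copy alleles.
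4. We will report precision P, recall R and F1 = 2PR/(P+R), separating SNVs from indels and allele detection from dosage-correct genotyping.
5. Clustered false SNVs with high recall will suggest mismapping. Good detection with poor genotypes will indicate dosage uncertainty, while scattered single-copy indels that multiply with depth will suggest sequencing artifacts.
6. As the decisive test, we will simulate 10-fold and 30-fold reads from each assembly. The pipeline will be run on all reads and on those with over half their bases originating in one-to-one regions. Mismapping is confirmed if filtering restores precision and removes its decline with depth. Any lost recall will be recorded.
7. If it is confirmed, we will try a closer reference, stricter masks or a pangenome with similar haplotypes. These remedies are unproven, so each will be benchmarked before adoption.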